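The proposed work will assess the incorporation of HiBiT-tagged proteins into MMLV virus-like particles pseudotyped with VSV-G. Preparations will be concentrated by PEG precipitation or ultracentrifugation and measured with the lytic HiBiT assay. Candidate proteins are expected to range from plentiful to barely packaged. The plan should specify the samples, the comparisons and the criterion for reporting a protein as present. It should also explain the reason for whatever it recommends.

Principal comparison. Each tagged preparation will be judged against identically processed untagged particles. After either concentration method, these particles give lytic signal without a tag. Buffer and unconcentrated medium from untransfected cells read negligibly, so using them alone would attribute this signal to the candidate. The background is roughly 120-fold below the signal from tagged VSV-G. That is immaterial for a protein so abundant, but it could be much or all of the reading for a scarce one. Its actual share for such proteins is not established.

Basis. The background is known to occur, but its source is unknown. Particles lacking base-editor cargo give similar signal, so that cargo is not required. HiBiT-like peptides in Gag-Pol or VSV-G might weakly complement LgBiT, or the signal might come from vesicles or other culture material concentrated with the particles. Neither explanation has been demonstrated, and the matched control is appropriate under both.

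Procedure.

1. We will produce three independent tagged and three independent untagged preparations in parallel, using the same cargo minus the tag wherever possible, and concentrate them identically.
2. Equal volumes will be read beside buffer, undiluted and at 10-fold and 100-fold dilutions, with the working dilution included.
3. Suspected yield differences will be checked by p30 ELISA. Luminescence will nevertheless be compared directly, because background has not been shown to scale with particle content.
4. Any additional assay format will have its own background measurement. Untagged particles read near baseline in live LgBiT-expressing HEK293 cells, so that format cannot validate the lytic one.

Decision rule. Where the untagged reading is near buffer or a negligible share of the tagged signal, analysis will proceed as usual. Where its share is substantial, the untagged replicates will form the baseline. Detection will then require a signal clearly above their spread, with confirmation by another method such as immunoblotting. Candidates that do not clear that spread will be reported as not detected above the untagged background.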